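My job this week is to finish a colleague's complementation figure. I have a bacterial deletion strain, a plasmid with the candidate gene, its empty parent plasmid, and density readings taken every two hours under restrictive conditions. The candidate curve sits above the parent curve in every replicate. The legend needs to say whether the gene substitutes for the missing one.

I'm missing evidence that the parent plasmid is neutral. If it promotes prophage lysis and cloning interrupts that effect, a useless insert could produce this figure every time.

Before writing, I'll rerun both strains with plasmid-free and inactive-insert cultures in restrictive and replete media. I need readings every six minutes, plotted linearly, to catch collapse below OD600 0.25, plus plaque assays around any stall. If only the parent misbehaves, I'll use the inactive insert once it matches plasmid-free growth. The legend says "complements" only if an advantage remains specifically under restriction.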